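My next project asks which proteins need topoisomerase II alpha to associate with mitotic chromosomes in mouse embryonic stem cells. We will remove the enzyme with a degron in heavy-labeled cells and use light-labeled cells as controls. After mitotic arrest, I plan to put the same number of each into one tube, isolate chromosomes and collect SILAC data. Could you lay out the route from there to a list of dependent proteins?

Each ratio in such an experiment reflects both how much protein the chromosomes carry and how much chromosome material each culture contributes. Matching cell counts does not guarantee matching contributions.

In SMC2-depleted chicken DT40 cells, mixing before isolation produces an apparent loss of almost half the core histones, yet the recovered chromosomes have normal histone content per DNA. Fragile chromosomes might be lost during purification, or depleted cultures might supply fewer mitotic chromosomes per cell. Neither explanation is proven. Normalizing to H4 alone does not rescue those data.

Run one sample as planned, therefore, and inspect H2A, H2B, H3 and H4 before the software normalizes anything. If they shift together, redo the comparison at equal DNA.

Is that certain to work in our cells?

No. It works for SMC2 depletion in DT40, on limited evidence, and it is not established that the problem even occurs with your target or cell line. That is why the repeat includes its own check:

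1. Choose a degradation time that leaves at least 80% mitotic cells, accepting partial depletion if necessary, to keep nuclei out.
2. Isolate heavy and light chromosomes separately under the same conditions. You can pool three preparations of each.
3. Assay both pools with PicoGreen, combine equal amounts of DNA, and process them together thereafter.
4. Check that the core histones are now comparable. If not, recheck the DNA measurement and consider a real change before relying on H4. Similar micrococcal nuclease ladders argue against histone loss, though they report spacing and not quantity.
5. With histones balanced, divide each protein's heavy/light ratio by the H4 heavy/light ratio.

Because the isolations no longer share handling errors, small changes must recur in independent pools to make your list.

Start with the single-tube pilot. Stay with that design if its raw histones balance, and switch to these five steps if they move together.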